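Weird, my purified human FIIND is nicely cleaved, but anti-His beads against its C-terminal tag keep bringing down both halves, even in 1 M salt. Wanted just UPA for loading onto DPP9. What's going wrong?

Nothing is wrong with your protein. Autoproteolysis cuts the backbone, but ZU5 and UPA remain folded together through an extensive noncovalent interface, so they copurify even in 1 M salt. In cells, UPA is freed when the proteasome destroys the N-terminal fragment.

To get free UPA, I'd try these in order:

1. If the goal is the ternary complex, co-express SUMO-UPA, starting exactly at Ser1213, with GST-FIIND and DPP9 in insect cells, and purify the assembled complex by GST capture, tag removal and SEC. Host proteases remove SUMO to give the native N terminus, which matters because it inserts into the DPP9 active site. An extra methionine or leftover tag residues can interfere.
2. If you need UPA alone, express it with the same junction behind His-SUMO in E. coli, and cleave with Ulp1. Free UPA tends to oligomerise, so keep it cold and dilute, and cleave just before use or in the presence of its partners. A removable C-terminal MBP can help solubility.
3. Strip ZU5 from your existing material under denaturing conditions. Use Ni-NTA, since anti-His antibodies won't tolerate this. Bind and wash in 6 M guanidine or 8 M urea at pH 8, step down to native buffer with 0.5 mM TCEP, elute and run SEC. Try a small amount first, as refolding may be poor and any uncleaved FIIND will be retained too.

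For loading, bear in mind that UPA alone isn't expected to bind DPP9 well. The known complex has an intact FIIND in the first site, which helps hold the free UPA in the second. I'd mix DPP9 with the noncleaving S1213A FIIND, then add UPA, starting at about 1:1.5:2 per DPP9 monomer. Using S1213A also means that any UPA-sized band comigrating on SEC must be the one you added. Leave out DPP9 inhibitors, apart from a Val-boroPro control, which should displace that UPA.

Your current FIIND is unlikely to supply enough UPA itself, though it can still pull down and coelute with DPP9 as a weak binary complex. This may not hold for every prep, so run SEC-MALS at 0.5 to 1 mg/ml with and without added UPA. A leading peak around 250 to 265 kDa fits one FIIND and one UPA per DPP9 dimer, while about 200 kDa means bare DPP9.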